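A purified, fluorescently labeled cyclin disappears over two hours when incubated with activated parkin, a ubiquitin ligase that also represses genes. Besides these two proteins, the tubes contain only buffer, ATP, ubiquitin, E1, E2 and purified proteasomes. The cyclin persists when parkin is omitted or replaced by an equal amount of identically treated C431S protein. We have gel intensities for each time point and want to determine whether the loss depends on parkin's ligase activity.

Begin with what sets a band's intensity. Protein abundance P follows dP/dt = s − kP, where s is the synthesis rate and k is the degradation rate constant. In a cell at steady state, P = s/k.

Parkin can lower s by repressing transcription and raise k by ubiquitination. Because a catalytic-cysteine mutation can undo both, recovery of P in cells cannot identify which term changed. That is when one needs intact parkin carrying a nuclear export signal.

These tubes, however, contain no gene, polymerase or ribosome. Thus s = 0 for every condition, and the ordinary mutant comparison is valid.

Assuming first-order loss, integration gives P(t) = P(0)exp(−kt). Divide each band by its starting intensity, plot the natural logarithm against time, and take the negative slope of the linear portion as k. The rate attributable to ligase activity is k(wild type) − k(C431S), and the tube without parkin shows the background loss.

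Since the cyclin persists in both controls, conclude that its disappearance in this mixture requires parkin's ligase activity.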